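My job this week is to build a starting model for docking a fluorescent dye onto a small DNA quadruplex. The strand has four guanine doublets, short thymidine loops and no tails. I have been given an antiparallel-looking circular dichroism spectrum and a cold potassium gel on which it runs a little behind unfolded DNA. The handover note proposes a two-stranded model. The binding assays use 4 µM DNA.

Every docking pose will depend on how many strands I build, and only band position argues for two. That is insufficient, because a one-stranded chair with anticlockwise lateral loops can migrate there too. Few examples of that fold have been assigned, so I need direct evidence either way.

I will request imino NMR on a sample equilibrated cold for two weeks. Eight peaks could mean a monomer or a symmetric dimer, so I care about their shifts. Several above 12.0 ppm would favour the two-tetrad monomer, and a cluster below 11.7 ppm would favour association. After transfer to D2O, the monomer's signals should disappear straight away, while some multimer signals should last until morning.

My model must represent 4 µM, perhaps a hundredth of the NMR concentration. I therefore want separate tenfold reductions in DNA and potassium, to identify monomer peaks by their relative growth. I also want slow heating and cooling curves at 295 nm near assay concentration, where a gap would suggest multimers. Once these agree, two-dimensional NMR can establish the topology I build.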